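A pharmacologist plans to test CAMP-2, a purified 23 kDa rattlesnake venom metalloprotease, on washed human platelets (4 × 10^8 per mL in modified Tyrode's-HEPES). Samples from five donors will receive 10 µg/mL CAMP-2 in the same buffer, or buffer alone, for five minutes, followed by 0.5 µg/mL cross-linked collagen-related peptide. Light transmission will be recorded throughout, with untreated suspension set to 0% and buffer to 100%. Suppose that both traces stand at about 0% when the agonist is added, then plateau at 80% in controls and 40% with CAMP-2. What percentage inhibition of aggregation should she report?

Light transmission rises as platelets gather into clumps and the suspension clears. Percentage inhibition compares the agonist-induced rise in treated samples with that in matched controls. Both traces start at about 0%, so the rises are 80 percentage points with buffer and 40 with CAMP-2.

A venom protein might lyse platelets, leaving fewer able to aggregate and making the optical signal misleading. However, destroying enough platelets to halve the response would reduce turbidity and raise transmission before the agonist was added. The recording covers those five minutes, and the treated sample is still at about 0% when they end. Lysis would therefore have to be negligible throughout the preincubation and then become extensive just after stimulation. That is unlikely, particularly for a purified metalloprotease, which acts on proteins rather than directly hydrolysing membrane lipids. The unchanged baseline also argues against CAMP-2 having aggregated the platelets beforehand.

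The enzyme could cleave a platelet receptor or released fibrinogen, but either would be a mechanism of real inhibition and would leave the calculation intact.

She should report 50% inhibition of aggregation, calculated as 100 × (80 − 40)/80, for 10 µg/mL CAMP-2 with a five-minute preincubation and 0.5 µg/mL cross-linked collagen-related peptide. The value is best calculated against each donor's own control and then averaged across the five donors. The 40-point gap between the plateaus is the absolute difference in transmission, which amounts to half of the control response.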